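Dear student,

A dish in which no modified malaria parasites grow looks like proof that the targeted gene is essential. Yet disruption sometimes fails for technical reasons, and a faulty construct fails in every repeat. Where most genes are dispensable, these failures can outnumber the essential genes.

Wildlife surveyors have a similar difficulty. Occasionally an old dropping is judged fresh, or a distant call is placed inside the plot. Over many visits, empty plots acquire residents on paper. In both fields, an uncommon mistake gets so many chances that it supplies many of the discoveries.

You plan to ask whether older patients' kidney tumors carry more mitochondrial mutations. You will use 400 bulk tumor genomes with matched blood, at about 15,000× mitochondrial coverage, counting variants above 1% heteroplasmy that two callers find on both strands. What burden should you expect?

Your count treats every surviving mismatch as an event, across millions of mostly unmutated positions. Even a tiny rate of repeatable error could rival the real signal. Those positions are your empty plots, and your second caller resembles a second dish with the same construct, since it inherits whatever is wrong with the reads. An error can also land just above the cutoff in tumor and just below it in blood. You may therefore get several calls per tumor, crowded near 1%, and fit your age trend partly to artifacts.

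Depth and all your filters can leave false calls between 1% and 5%. Their origin is unknown, but excess T>G gives them away. Begin with calls above 5% in tumor and below 1% in blood, expecting roughly one or two per tumor, depending on tissue. These should be mostly heavy-strand C>T and light-strand T>C. Then plot the 1–2%, 2–3% and 3–5% calls separately, and keep 5% for your age analysis unless every added bin shows that same spectrum.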